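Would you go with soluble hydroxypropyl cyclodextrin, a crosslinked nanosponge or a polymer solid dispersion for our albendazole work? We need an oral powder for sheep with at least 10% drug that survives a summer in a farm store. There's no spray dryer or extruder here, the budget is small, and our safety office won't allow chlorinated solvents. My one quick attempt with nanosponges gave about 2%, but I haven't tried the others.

I'd go with a solid dispersion made by melting in PEG 8000. It's cheap, needs only a hotplate and no solvent, and you set the loading by weight. Much of the albendazole will stay crystalline, so expect better wetting and dissolution rather than a dramatic solubility gain, but there's also less to change in storage.

For a 20 g trial, melt 15 g PEG with 2 g poloxamer 188 at 70 to 75 °C and stir in 3 g finely sieved albendazole for 15 minutes. Pour it thinly onto a chilled tray so the drug can't settle, leave it in a desiccator overnight, then grind and sieve. Assay several portions to confirm a uniform 15%.

Heat is the main risk, as these carriers melt at around 50 to 60 °C. Hold sealed foil packs at 40 and 50 °C for a month, checking caking, content and dissolution against plain drug, and continue for a summer's length. If it cakes, drop the poloxamer and blend in 2% colloidal silica.

For a hotter store, try kneading with PVP K30 and aqueous ethanol, then pack with desiccant. Hydroxypropyl cyclodextrin is worth its cost only if you need better solubility, and at 10% loading much of the drug may remain uncomplexed. If you loaded the nanosponges from water, 2% may not be their limit, since soaking in a solvent that fully dissolves the drug and filtering off the solid can load much more. I'd still set them aside, as albendazole also dissolves poorly in ethanol, the usual first choice. Confirm the dose in sheep, since faster dissolution can change exposure and withdrawal periods.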